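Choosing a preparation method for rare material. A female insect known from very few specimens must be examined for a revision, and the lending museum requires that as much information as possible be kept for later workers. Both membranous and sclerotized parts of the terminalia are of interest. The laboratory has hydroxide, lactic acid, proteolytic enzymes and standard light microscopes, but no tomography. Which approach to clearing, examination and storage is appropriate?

I would use proteinase K on one abdomen, with the museum's written permission, because it spares membranes and yields DNA.

- Photograph the specimen, labels and intact terminalia first.
- Digest the detached abdomen in 180 µl lysis buffer with 20 µl enzyme (20 mg/ml) at 56 °C for a few hours to overnight. Keep the lysate for extraction.
- Photograph the retracted terminalia before brushing, flushing or extending them. Some female moths may hold loose setae, apparently from the male, in pouches that extension can largely empty. Save anything expelled for comparison with males.
- Rinse and examine unflattened in glycerin, photographing again after extension and before any cutting. Add a trace of chlorazol black only if needed and permitted.
- Store all parts in glycerin in a microvial with the specimen, so that others can view any angle.

If dark sclerites still hide structures, use brief, cold 10% KOH, then neutralize and rinse. Warm lactic acid is useful for expanding membranes, but can alter their shape. Both damage DNA, so extract first.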